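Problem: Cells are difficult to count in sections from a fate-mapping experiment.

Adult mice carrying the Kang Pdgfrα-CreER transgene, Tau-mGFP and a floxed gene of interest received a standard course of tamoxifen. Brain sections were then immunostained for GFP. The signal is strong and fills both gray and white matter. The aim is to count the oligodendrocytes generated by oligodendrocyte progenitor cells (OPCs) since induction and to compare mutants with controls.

The usual remedy is less tamoxifen, but even one dose can leave this cross broadly labeled at days 7 and 30. The driver's specificity with Rosa26-YFP apparently does not transfer to Tau-mGFP. Switch to the less efficient Rivers Pdgfrα-CreERT2 line, which marks some OPCs and their descendants. Evidence is sparse, so first check for resolvable cells on both days, alongside vehicle and Cre-negative controls. Because partial deletion can mask effects, verify findings in Kang mice without Tau-mGFP by giving EdU and counting EdU-positive, CC1-positive oligodendrocytes.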